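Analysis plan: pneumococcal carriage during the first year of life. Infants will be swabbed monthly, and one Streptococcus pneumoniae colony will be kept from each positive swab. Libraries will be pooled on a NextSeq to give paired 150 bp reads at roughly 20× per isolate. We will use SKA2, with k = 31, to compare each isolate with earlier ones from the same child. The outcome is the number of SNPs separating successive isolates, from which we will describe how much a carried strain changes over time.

Rationale. The minimum k-mer count will be set from the cohort's own reads. At the planned depth, the default of 5 can remove most true SNPs, which would make carried strains appear more stable than they are. A 150 bp read holds only 120 k-mers of length 31, so mean k-mer coverage cannot exceed four fifths of read depth, and it is lower again after quality filtering. A threshold aimed at errors therefore also deletes real sequence.

For simulated reads of this kind, recall is about a third at the default and about 90% at a count of 3, where false SNPs remain rare. Since those amounts are not established for real reads, 3 is our provisional value, to be finalised as follows.

Step 1. Before any build, we will run `ska cov` at k = 31 on the shallowest libraries. We will choose a lower candidate using the fitted cutoff and the trough between the error and coverage peaks, which may retain more variants. A coverage peak above 5 will not be accepted as grounds for keeping the default.

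Step 2. A few isolates, including successive ones from one child, will be built at both 5 and the candidate. For each build we will tabulate SNP distances, missing sites and per-isolate split k-mer totals from `ska nk`.

Step 3. Totals will be compared with the genome size of about 2.1 Mb. Libraries that overshoot will be examined for errors or contamination. Those that remain short will be sequenced more deeply or cross-checked by read mapping.

Step 4. The candidate will be adopted if it reduces missing sites and brings totals near genome size. We will then rerun `ska build` on every time point with that `--min-count`, and all within-child distances will come from this build.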